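Glance at antibody-stained Toxoplasma cysts and you might decide that a certain protein moves inward with age. In fact, detergent kept in the buffers removes it from the edge of older cysts more readily, for reasons unproven. A brief detergent pulse leaves it there.

Glance at an electron microscopy map of antibodies on a vaccine antigen, and you might decide that an empty site drew no response. Weakly binding fragments may simply have detached during purification. Either picture shows only what endured the preparation.

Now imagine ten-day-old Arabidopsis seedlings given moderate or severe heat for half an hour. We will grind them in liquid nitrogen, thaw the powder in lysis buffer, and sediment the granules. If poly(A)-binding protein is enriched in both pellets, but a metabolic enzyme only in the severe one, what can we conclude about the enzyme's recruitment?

We are again comparing two states that may tolerate handling unequally, and the frailer will look emptier. Moderate-heat granules could be our older cysts, and the enzyme our departing antibody. We might announce a temperature threshold for recruitment that doesn't exist.

In yeast, native fractionation can miss a protein in mild-heat foci despite pelleting Pab1, probably because the association is unstable. Crosslinking can restore detection, on modest evidence. Plants need their own test. Fix half of each batch after stress and before grinding. Start from the yeast conditions, 1% formaldehyde for an hour on ice and then 0.1 M glycine, adding vacuum infiltration for penetration. Include fixed unstressed seedlings, a soluble control protein and microscopy. If the enzyme is recruited but labile, moderate heat should give foci, with pellet enrichment only after fixation.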